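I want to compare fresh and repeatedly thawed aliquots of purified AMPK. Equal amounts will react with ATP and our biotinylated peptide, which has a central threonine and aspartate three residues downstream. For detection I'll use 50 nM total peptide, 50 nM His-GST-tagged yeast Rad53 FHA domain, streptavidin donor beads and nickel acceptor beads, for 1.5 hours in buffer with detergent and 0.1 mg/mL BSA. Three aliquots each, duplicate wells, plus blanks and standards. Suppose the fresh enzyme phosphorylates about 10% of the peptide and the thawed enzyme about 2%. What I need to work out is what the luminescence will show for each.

The aspartate three residues after the threonine is the important detail, because FHA domains recognise phosphothreonine together with the residue at +3. Rad53 has two such domains. FHA1 prefers aspartate there, whereas FHA2 prefers isoleucine or leucine. The peptide therefore suits FHA1, the usual choice for this motif, and I am taking that to be the construct. Unphosphorylated peptide should bind it negligibly.

The fresh enzyme will supply about 5 nM phosphopeptide per well and the thawed enzyme about 1 nM. Individual FHA interactions are fairly weak, roughly micromolar or somewhat tighter, but each bead carries many binding partners, and the multiple contacts hold donor and acceptor together. Total peptide is 50 nM in both cases, so competition for streptavidin is the same and the phosphorylated fraction sets the signal. The detergent and BSA will help keep nonspecific bridging low.

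Fresh aliquots should therefore give clearly stronger luminescence, with thawed aliquots lower but probably still above the blanks. After background subtraction, the difference should be roughly fivefold if the response is linear over this range. Bead responses can curve, so I will take the ratio from the standards, made up to the same 50 nM total peptide. Calibrated values should come out near 10% and 2% phosphorylation, meaning that the repeatedly thawed enzyme retains about a fifth of its activity.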